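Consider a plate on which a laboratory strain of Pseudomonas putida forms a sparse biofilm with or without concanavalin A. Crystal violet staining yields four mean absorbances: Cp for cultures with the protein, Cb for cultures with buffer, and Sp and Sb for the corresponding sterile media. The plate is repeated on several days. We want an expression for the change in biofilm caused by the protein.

Subtract the same blank, Sb, from both cultures, and report I = Sp − Sb separately. The reason follows from what each well contains.

Let B be the untreated biofilm signal and E the true effect. Let f be the fraction of the protein's sterile staining that persists with bacteria, which might degrade it or compete for plastic, although those mechanisms are untested. Then:

Sp = Sb + I

Cb = Sb + B

Cp = Sb + B + E + fI

The shared blank gives D = Cp − Cb = E + fI. Separate blanks give D − I = E − (1 − f)I, which equals E only when f = 1 or I = 0. Otherwise an inert protein looks inhibitory. Once (1 − f)I exceeds B + E, Sp exceeds Cp and the calculated biofilm is impossibly negative.

For positive I and f between zero and one, D − I ≤ E ≤ D, ignoring sampling error. Therefore, test D across days. A clearly negative value supports inhibition, while a value near zero shows no detectable staining change. A value between zero and I needs microscopy or viable counts.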